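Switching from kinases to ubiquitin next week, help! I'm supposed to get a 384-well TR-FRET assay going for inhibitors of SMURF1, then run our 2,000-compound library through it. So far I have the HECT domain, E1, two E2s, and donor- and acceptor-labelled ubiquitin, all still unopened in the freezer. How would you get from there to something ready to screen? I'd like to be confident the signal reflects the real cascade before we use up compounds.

Prove the cascade on a gel first, then move it to plates. Aliquot everything on first thaw, and get unlabelled ubiquitin and, ideally, catalytic Cys-to-Ala mutants of SMURF1 and your E2. Try 50 nM E1, 0.5 µM E2, 0.5 µM HECT and 20 µM ubiquitin in 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2, 1 mM ATP and 0.1 mM TCEP for an hour at room temperature. Keep whichever E2 gives the better SMURF1-dependent smear on a ubiquitin blot, and confirm that it charges (a DTT-sensitive 8 kDa shift on a nonreducing gel, without SMURF1). UBE2L3 and UBE2D family members are good bets.

In 10 to 20 µL plate reactions, add 0.01% Tween-20 and start near 20 nM E1 and 100 nM E2, with labelled ubiquitins at the supplier's ratio. Titrate SMURF1 from 5 to 200 nM, reading kinetically, and choose a time in the linear phase. Go easy on unlabelled ubiquitin, which dilutes FRET.

Trust the signal when omitting ATP, E1, E2 or SMURF1, or using either mutant, gives baseline. The dead E2 checks what omission cannot, since a truncated HECT ligase can sometimes make chains with an E2 that carries no ubiquitin, though SMURF1 may not. Halving SMURF1 should roughly halve the rate, while doubling E1 should barely matter. Otherwise you will mostly find E1 inhibitors.

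Check 1% DMSO tolerance and get Z′ above 0.5 on two days. Then screen at 10 µM, preincubating for 30 minutes before adding ATP.

Inspect both emission channels for interference, counterscreen hits against E2 charging, and confirm by gel. All three enzymes use catalytic cysteines, so expect thiol-reactive false positives.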